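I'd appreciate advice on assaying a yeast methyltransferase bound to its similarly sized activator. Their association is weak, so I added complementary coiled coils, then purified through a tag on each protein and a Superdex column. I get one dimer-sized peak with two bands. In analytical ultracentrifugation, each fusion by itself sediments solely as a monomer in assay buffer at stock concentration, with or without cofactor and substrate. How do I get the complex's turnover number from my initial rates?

Most people would divide the maximal rate by the concentration of complex, and that is right for your sample. It would mislead if either subunit formed a stable homodimer, because such a dimer can persist through two affinity steps and share the heterodimer's peak. Your ultracentrifugation shows that neither fusion pairs with itself, even when concentrated and supplied with its ligands. You can therefore treat the peak as heterodimer and proceed.

Determine its concentration from absorbance at 280 nm, using the combined extinction coefficient for one copy of each fusion. Hold S-adenosylmethionine at saturation and vary the methyl acceptor from roughly one fifth of its Km to ten times its Km. Use only early, linear time points, since accumulating S-adenosylhomocysteine inhibits many methyltransferases. Subtract an enzyme-free blank and confirm that the rate scales with enzyme concentration.

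Fit the Michaelis–Menten equation and calculate kcat = Vmax/[complex]. Give the uncertainty across independent preparations, and report the value as turnover of the tethered heterodimer at your stated temperature and pH.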